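## Induction can hide a catalytic serine

An enzyme missing its catalytic serine can still rescue a deletion strain when its expression is induced. This happens with the *Helicobacter pylori* esterase BioV in *E. coli* ΔbioH. The catalytic Ser-to-Ala mutant supports biotin-free growth with arabinose and fails without it, while the wild type and other serine mutants support growth either way. Score only the induced plates, and you discard the very residue you are looking for.

The experiments at risk are those that judge active-site mutants by complementation from an induced promoter. Be alert when every candidate serine looks dispensable, or when you are inducing although the wild type does not need it.

## Why the serine mutant grows

The mutant keeps weak esterase activity that shows only when the protein is abundant. A likely reason that so little activity is enough is that *E. coli* needs only a few hundred biotin molecules per cell. Alternatively, rescue may depend on a peculiarity of this enzyme, such as a backup serine. The source of the remaining activity is unknown.

## Score without arabinose

Leave out the inducer, provided the wild type complements without it. Use biotin-free M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids and 0.1 U/mL avidin. Basal expression from the arabinose promoter on this medium exposes the defect that 0.02% arabinose hides.

Growth only upon induction is consistent with loss of the nucleophile. A workable way to confirm the defect is to compare purified mutant and wild type in a dilution series. For this esterase, keep to 3, 10, 30 and 100 nM enzyme, because the mutant does cleave substrate above roughly 300 nM.

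## Other residues and other enzymes

The masking is known for this one serine mutant. Alanine substitutions at the same enzyme's catalytic aspartate or histidine fail even when induced. Nor does abundant enzyme fool every assay: the serine mutant still looks inactive in cell-free desthiobiotin synthesis.

Other enzymes could be masked too, so check yours. Streak the wild type, empty vector and mutants on selective plates with and without inducer, plus a supplemented plate to confirm viability. Look for mutants that need inducer when the wild type does not.

Two adjustments are unproven, but are the first things to try. If the wild type needs inducer, titrate up from zero and use the minimum that works. If every mutant grows uninduced, lower expression with glucose or a lower-copy vector.

Whenever the wild type complements uninduced, decide from the uninduced plate, and keep any mutant that grows only with inducer on your list of catalytic candidates.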